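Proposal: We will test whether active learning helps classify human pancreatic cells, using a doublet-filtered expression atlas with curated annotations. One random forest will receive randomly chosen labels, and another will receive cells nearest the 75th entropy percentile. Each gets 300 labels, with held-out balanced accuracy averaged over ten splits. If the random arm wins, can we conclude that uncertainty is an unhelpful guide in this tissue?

Review: An unlucky split is the obvious concern, and averaging over ten addresses it reasonably.

The difficulty is that a softened version of a strategy is standing in for the strategy itself. Softening can reverse a benefit. When selection is confined to a middling stretch of difficulty, the learner probably misses the cases that would correct it most, and also sees less variety than chance would offer. Your active arm would pass over the most puzzling cells in every round, perhaps including scarce endocrine types. Its defeat would invite you to discard a method that you had never tried.

Expect that defeat: on filtered data, selection around the 75th percentile is consistently worse than random, even where selection of the most uncertain cells is better. You could conclude only that this band is a poor rule. Keep the separate doublet filter and add an arm that labels the ten highest-entropy cells per round. Give all arms the same 20 marker-selected starting cells, budget and splits, and base your claim on that arm's comparison with random.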